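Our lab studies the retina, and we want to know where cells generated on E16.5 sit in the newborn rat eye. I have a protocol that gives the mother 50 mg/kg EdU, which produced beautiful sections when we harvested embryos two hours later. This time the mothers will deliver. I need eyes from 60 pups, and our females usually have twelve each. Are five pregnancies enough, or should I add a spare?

The number of pups born after EdU labeling depends partly on the dose. Above about 25 mg/kg, one injection can reduce rat litters through delayed toxicity that a two-hour harvest would miss. Dividing 60 by twelve may therefore leave you short. First drop to 25 mg/kg, since 10 to 25 mg/kg generally spares litter size while marking neurons well. Then allow a spare or two for ordinary variation. Retinal signal needs its own check, so stain the earliest eyes and compare births with your usual twelve. Bright labeling with few pups calls for going nearer 10 mg/kg.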